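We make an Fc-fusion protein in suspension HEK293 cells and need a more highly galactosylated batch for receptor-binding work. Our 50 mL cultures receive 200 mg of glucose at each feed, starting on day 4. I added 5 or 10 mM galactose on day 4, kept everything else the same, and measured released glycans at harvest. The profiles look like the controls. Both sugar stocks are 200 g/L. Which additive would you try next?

Try galactose again, this time in place of part of the glucose. A precursor can look inactive as a bolus over full glucose feeding, yet work as a substantial share of the fed sugar.

For a mass fraction f, give f × 200 mg of galactose and (1 − f) × 200 mg of glucose at every feed from day 4. Test 0, 10, 21, 42 and 83%. With your stocks, 42% means 0.42 mL of galactose and 0.58 mL of glucose.

Follow residual glucose, viability and osmolality. If glucose runs out, lower f, since topping up would change the ratio. Take the lowest fraction that gives enough galactosylation at acceptable titer, and confirm it in a pH-controlled bioreactor.

This advice comes from CHO cells, and even there laboratories disagree, so check it in HEK293. The evidence also doesn't separate the sugar ratio from dose and timing. Add flasks given identical galactose doses on the same days with all 200 mg of glucose. If they respond equally, cutting glucose was unnecessary.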